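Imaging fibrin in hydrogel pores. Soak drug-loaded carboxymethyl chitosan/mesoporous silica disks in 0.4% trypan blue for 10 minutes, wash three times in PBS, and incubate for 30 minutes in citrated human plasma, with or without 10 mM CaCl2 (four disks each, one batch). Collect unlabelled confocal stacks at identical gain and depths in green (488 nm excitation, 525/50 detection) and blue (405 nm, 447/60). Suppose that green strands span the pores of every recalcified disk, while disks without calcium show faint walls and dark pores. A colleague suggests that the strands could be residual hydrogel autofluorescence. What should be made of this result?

Let's start with what hydrogel autofluorescence would predict. Chitosan materials can glow green, and trypan blue may quench that incompletely, which would explain the faint walls. But both sets of disks share the same batch, drug, dye and imaging settings. If the strands were existing polymer, we should also see them without calcium, and those pores are dark. Albumin could strip some dye and restore the glow, but it is present in both sets too.

To rescue the colleague's idea, we need calcium itself to create or reveal the strands. It can crosslink carboxymethyl groups, or precipitate with leftover phosphate. However, citrate binds much of the added calcium, and we would mainly expect tighter walls or granular deposits. Building new strands across the pores of every disk would take substantial polymer rearrangement. Meanwhile, recalcified plasma touching silica, which activates contact clotting, is well placed to form just such a network within 30 minutes.

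We should also ask why unlabelled fibrin would be visible, since its intrinsic fluorescence at 488 nm is weak. Dense fibres may carry fluorescent plasma constituents or material leached from the disk, while protein-bound trypan blue emits mainly in the red. We therefore can't name the emitter, but a borrowed fluorophore would still trace the fibres. That limits what brightness tells us much more than what shape tells us.

So we should read the strands as a calcium-dependent network that is very probably fibrin, with residual hydrogel autofluorescence an unlikely explanation. We shouldn't convert green intensity into fibrin mass. If we need molecular identification, anti-fibrin staining or loss of the strands when hirudin is included during recalcification would supply it, but the existing comparison already supports fibrin forming in the pores.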